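When is a low dose not low? I've been reading about vectors that deliver mutant KRAS to newborn mice to model brain vessel malformations. A dose that is modest for gene delivery gives dozens of lesions. Ordinary doses aim to reach many cells, whereas a lesion needs only a rare event, and newborn vessels are possibly more susceptible.

I take from this that a number carries the assumptions of the setting that produced it. Now to this week's job.

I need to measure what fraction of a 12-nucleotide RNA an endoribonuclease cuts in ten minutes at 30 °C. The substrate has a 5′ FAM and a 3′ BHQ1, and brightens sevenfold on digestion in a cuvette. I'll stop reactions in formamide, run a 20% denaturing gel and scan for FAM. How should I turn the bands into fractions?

The handy number, sevenfold, also comes from somewhere other than where I'd use it, and borrowed numbers pull predictions toward their origin. The cuvette corresponds to ordinary gene delivery, and the gel to the newborn mouse. If intact probe is less dark in the gel, multiplying its band by seven invents uncut RNA.

The analogy can't tell me whether it is, but BHQ1 is known to be able to lose most of its quenching during denaturing electrophoresis, probably through chemical modification. Intact probe can be about 60% as bright as product, so I could report half cleavage as 20%.

I'll run equimolar intact and fully cleaved standards, scan before staining, and divide product brightness by intact brightness to get f. With background-subtracted product and substrate intensities P and S, each fraction is then P/(P + f × S).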